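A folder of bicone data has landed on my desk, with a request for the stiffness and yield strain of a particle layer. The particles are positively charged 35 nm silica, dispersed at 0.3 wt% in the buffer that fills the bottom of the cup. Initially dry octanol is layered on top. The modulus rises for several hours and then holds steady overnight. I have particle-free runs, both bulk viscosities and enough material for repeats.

Curves like this arise as particles diffuse to the interface, attach and crowd into a connected layer that resists shear. The modulus levels off once the coverage and structure stop changing much.

A rise can also come from sediment. That happens when dense particles start in an upper oil that takes up water, then aggregate and fall onto the interface, where a bicone cannot tell them from an adsorbed film. But my silica is in the buffer, underneath. Any aggregates will sink toward the floor of the cup, away from the measuring plane. I have no reason to test settling against the oil's water content or to discard the late data, so I'll do the ordinary analysis.

1. I'll confirm from the run records that the bicone edge sat at the interface and that the temperature was steady.

2. I'll compare the torque with the particle-free runs and the instrument's lower limit, keeping the points that are clearly above both.

3. I'll enter the two bulk viscosities and the cell dimensions into the flow-field correction to remove the drag of the liquids.

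4. I'll plot the interfacial storage and loss moduli against time, and take their averages over the plateau.

5. On a fresh sample aged to that plateau, I'll run a frequency sweep at small strain. The amplitude sweep comes last because it damages the layer.

6. I'll mark the linear limit where the storage modulus has fallen by 5%, and check that the time sweeps stayed below it. I'll define the yield strain as the point where the storage and loss moduli cross, and state that definition.

7. I'll repeat this on three independently prepared interfaces and give the mean and spread.

The plateau modulus and yield strain can then go into the report as properties of the interfacial layer.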